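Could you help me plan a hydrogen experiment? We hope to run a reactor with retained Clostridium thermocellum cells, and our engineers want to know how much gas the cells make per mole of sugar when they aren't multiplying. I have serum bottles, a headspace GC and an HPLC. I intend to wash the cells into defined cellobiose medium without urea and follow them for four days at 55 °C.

Arrest the cells by restricting sulfur, and leave the urea in. Nitrogen-starved cells tend to quit after roughly a day with half their cellobiose unused, so your engineers would get an underestimate. One unproven explanation is that ammonium activates enzymes that make pyruvate.

1. Prepare medium without sodium sulfate, and cut cysteine from 0.1 to 0.01 g/L, since it also supplies sulfur. Keep that small amount, add no sulfide, and remove oxygen thoroughly.
2. Replace bulk magnesium or ammonium sulfate with the chloride. Leave trace metals, phosphate, vitamins and cellobiose, typically 5 g/L, as they are.
3. Wash growing cells anaerobically and suspend them at an OD600 of 0.6 to 0.7.
4. Include complete-medium bottles, which should reach OD 2.5 to 3. Also include low-sulfur bottles without cellobiose to measure products from stored glycogen. These should make about 0.2 mM acetate or less.
5. Follow the OD until it levels off near 1.3 to 1.5. That is time zero, so record the hydrogen already present. Much more growth suggests sulfur carryover.
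6. Track hydrogen, cellobiose, glucose, acetate, ethanol and lactate, which becomes a major product under these conditions.
7. Subtract half the moles of glucose released from the moles of cellobiose consumed to get cellobiose fermented. Divide new hydrogen by this amount for the yield.
8. Divide hydrogen formed per liter of culture by biomass concentration and elapsed time for the specific rate. Do this interval by interval, because activity declines fast at 55 °C and more gradually at 45 to 50 °C.

These concentrations are not established optima, and four days of activity is not assured. Check in a pilot that sugar keeps falling and products keep rising at constant OD, and supply more cellobiose if little remains at the plateau. Tell the engineers that the figures describe sulfur-limited cells.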